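Squash a pea protein gel, find it soft, and you might quickly blame a weak protein network. But added calcium can thicken the starting mixture enough to trap air, and heating enlarges the bubbles. The softness probably comes from holes. A gentler measurement, stiffness under tiny deformations, is less affected by them.

Notice what is general here. A reading can reflect an incidental feature of the specimen, and a second method, less sensitive to that feature, helps you separate the two. Now consider some yeast.

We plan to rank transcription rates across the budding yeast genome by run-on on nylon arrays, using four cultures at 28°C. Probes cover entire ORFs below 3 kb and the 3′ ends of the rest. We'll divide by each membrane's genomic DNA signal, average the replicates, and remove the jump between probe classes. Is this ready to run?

We are lining up objects of very different construction on one scale. If construction affects the reading, we'll mistake it for activity. Length is our trapped air, run-on is our squashing test, and Pol II ChIP is our second method. The gels can't tell you the direction, but it is known: run-on sinks as ORFs lengthen, while ChIP barely dips. Polymerases moving downstream during labeling may contribute. As planned, we'd promote short genes above their proper rank.

So the plan needs an addition, because removing the jump leaves an artificial slope on either side. Collect coding-region ChIP under the same conditions. Take log2 of both datasets, convert to z-scores, and split at 3 kb. In each class, fit both assays against length by lowess with a 20% span. Run-on curve minus ChIP curve is your bias. Take it off each gene's run-on z-score before you rank.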